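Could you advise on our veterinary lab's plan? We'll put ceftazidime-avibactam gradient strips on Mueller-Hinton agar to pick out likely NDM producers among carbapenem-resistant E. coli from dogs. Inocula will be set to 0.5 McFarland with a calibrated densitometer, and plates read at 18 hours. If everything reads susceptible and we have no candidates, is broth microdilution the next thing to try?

A light inoculum is what most people would suspect, but your densitometer takes care of that.

My concern is that your first test and your fallback both detect an enzyme only through the protection it gives. If neither medium equips it to work fully, the second test can repeat the first one's mistake.

NDM depends on zinc, and some active producers test susceptible in standard broth, apparently for want of it. Whether your agar does this too is only a suspicion, but you could end up declaring NDM absent twice over.

Susceptibility by either method leaves metallo-β-lactamases possible. Go straight to PCR or a lateral flow assay for NDM, VIM and IMP on every isolate, which will also show whether the strips miss carriers. For any positive, tell the treating vet that the susceptible reading is unreliable. Then do an EDTA-modified carbapenem inactivation test before you put it down to zinc. If there's no activity, sequence the gene, which may be truncated.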